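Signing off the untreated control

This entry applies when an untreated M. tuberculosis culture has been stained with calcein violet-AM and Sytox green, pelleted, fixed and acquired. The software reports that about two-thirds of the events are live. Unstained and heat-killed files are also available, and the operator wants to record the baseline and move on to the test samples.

Recording this value as normal could understate a healthy baseline by 25–30 points. Exponential cultures should give approximately 90–95% calcein-only and 0–5% Sytox-only events, even after fixation. Poor loading and formaldehyde damage are unlikely explanations.

1. Inspect the Sytox boundary first. If it came from unstained cells, it may cut through live cells with background fluorescence. Keep the calcein threshold, but redraw the gate as a polygon covering all of the live cluster in a young, dual-stained control. Make sure that stained, heat-killed cells remain outside it.
2. Look up the inoculation date. Expect only around three-quarters calcein-only at one week, and fewer afterwards. A growing double-positive population with Sytox-only still near 5% points to age, and colony counts may remain high. Repeat with exponential cells, and keep age-matched controls for later samples.
3. If the value stays low, examine single stains for spillover and test known mixtures of untreated and killed cells.

The target range has been established only for H37Rv in one laboratory. Confirm it with fresh cultures when using H37Ra, other media or clumpy suspensions.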